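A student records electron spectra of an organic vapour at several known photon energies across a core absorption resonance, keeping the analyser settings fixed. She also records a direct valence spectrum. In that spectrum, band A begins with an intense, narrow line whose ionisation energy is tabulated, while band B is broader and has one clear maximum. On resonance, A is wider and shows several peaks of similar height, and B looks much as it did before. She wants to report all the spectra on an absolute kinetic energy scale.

Question 1. Which band should anchor the scale, and why?

Band B is the better candidate, because a reference must be recognisable as the same feature in every spectrum. A's narrow line is its vibrational origin, but nuclear motion in the core-excited state has redistributed the band's intensity. The origin has the same binding energy as ever, yet the first visible peak may now be an excited level. Confusing the two gives kinetic energies that are too high and binding energies that are too low, typically by one to a few tenths of an eV. Neither the old vibrational spacings nor the leading edge can safely locate it, since new modes may be active and the edge has changed.

Question 2. How should she carry out the calibration?

She first calibrates the direct spectrum on A's origin. Next, she superimposes each isolated one-hole band on its direct version at every photon energy, with resolution matched and height and offset free. This tests whether B really changes least and stays strong enough to measure. If so, she takes the binding energy of B's maximum in the direct spectrum as BE_ref. B's adiabatic energy would be wrong unless it coincided with that maximum. Finally, she locates the maximum, KE_ref, in each resonant spectrum and shifts the whole axis by adding Δ = (hν − BE_ref) − KE_ref.

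For practice, suppose hν is 286.00 eV, BE_ref is 10.60 eV and KE_ref is 275.15 eV. She would add 0.25 eV.

Question 3. How can she tell whether to trust the result?

She plots Δ against photon energy, where variation following the absorption would suggest that B itself moves. She checks that A has no intensity below its adiabatic binding energy beyond broadening and hot bands. Her uncertainty includes BE_ref's precision and B's residual changes. The approach rests on limited, qualitative evidence, so another molecule or edge needs fresh overlays. Without a stable band, she needs a calibrant gas or off-resonance spectra at identical analyser settings.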